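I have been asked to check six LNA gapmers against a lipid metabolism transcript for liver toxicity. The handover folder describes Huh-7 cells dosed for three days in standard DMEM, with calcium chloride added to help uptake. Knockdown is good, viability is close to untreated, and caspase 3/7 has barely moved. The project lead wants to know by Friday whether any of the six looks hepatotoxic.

I can't clear them yet. Knockdown proves delivery, but glucose-fed Huh-7 cells can survive mitochondrial injury on glycolysis, so a hepatotoxic gapmer may barely register. Galactose makes them depend on their mitochondria. I'll redose up to 3 µM for two to five days in glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added CaCl₂, alongside glucose wells, normalizing each to its own oligo-free cells. Dose-dependent death or caspase activation in galactose earns a flag. The gapmer evidence is thin, so known toxic and tolerated oligos must separate while untreated cells stay healthy.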